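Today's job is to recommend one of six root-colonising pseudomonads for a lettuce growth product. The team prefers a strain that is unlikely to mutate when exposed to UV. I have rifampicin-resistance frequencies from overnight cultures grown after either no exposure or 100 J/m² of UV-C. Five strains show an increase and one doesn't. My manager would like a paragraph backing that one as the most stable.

I can't back it yet. It may simply die most readily, losing its mutants before regrowth refills the tube. With less UV it could prove highly mutable. I'll have all six tested at 0, 2, 5, 10, 20 and 100 J/m², with survival counted immediately in each suspension. After dark regrowth, I'll divide each dose's median mutant frequency by the unexposed median. A negative counts only if it holds at low doses with good survival. Meanwhile, this one is inconclusive and tells me nothing about its polymerases.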